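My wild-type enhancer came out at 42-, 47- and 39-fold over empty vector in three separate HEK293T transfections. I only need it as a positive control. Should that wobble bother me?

No, that is very good agreement. Your three results average about 43-fold with a coefficient of variation near 10%, and separate transient transfections often differ by 20% or more. Small shifts in the low empty vector signal could account for the whole spread.

Go ahead and use it, including it and the empty vector on every plate and comparing samples with the controls from the same run. Keep a note of the raw counts too. If a run ever drops to around half your usual fold change, they will show whether the enhancer signal fell or the background rose.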